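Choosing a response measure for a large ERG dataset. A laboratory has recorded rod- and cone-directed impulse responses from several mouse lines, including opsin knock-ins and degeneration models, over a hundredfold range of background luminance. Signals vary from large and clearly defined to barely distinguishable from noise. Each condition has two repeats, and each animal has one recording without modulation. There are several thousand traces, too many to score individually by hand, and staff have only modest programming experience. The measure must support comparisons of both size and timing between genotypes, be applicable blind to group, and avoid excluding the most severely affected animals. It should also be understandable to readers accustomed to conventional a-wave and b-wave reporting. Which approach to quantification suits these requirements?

Use template fitting as the main measure. Build a template for each stimulus type and background from clear control responses, then slide and scale it to fit each trace. The scale gives size and the shift gives timing. It takes only a short script, runs blind to group, and can be reported as equivalent trough-to-peak microvolts and implicit time.

Searching for the best shift inflates weak responses, so restrict the range, estimate the shift on one repeat and the size on the other, then swap and average. Leave each control out of its own template. Run the unmodulated recordings through the same procedure to establish the noise floor. Keep every amplitude, including zero and negative estimates, but report timing only above a preset threshold, such as the 95th percentile of noise. Compare genotypes with a mixed model that includes animal as a random effect.

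The main weakness is that a mutation may change waveform shape, so inspect residuals and group averages, and hand-score about fifty masked traces. If shapes differ substantially, use noise-corrected root-mean-square amplitude in a fixed window, with timing from automated peak picking on the clear responses. Peak picking alone is the most familiar option, but suits only strong signals because it finds peaks even in noise.

In human L-opsin knock-ins, rod-directed responses above roughly 2 cd/m² can resemble inverted cone responses, giving plausible but false rod scores. This may not hold in every setup, so check the polarity of your templates and averages first, and report any inverted levels separately from the rod curves.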